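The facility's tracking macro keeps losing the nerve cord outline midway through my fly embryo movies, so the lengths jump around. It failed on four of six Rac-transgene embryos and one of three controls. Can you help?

My best guess, without seeing the macro, is that it uses a fixed threshold, which fails as the cord dims or moves out of focus. Since it also failed on a control, I'd start with the imaging and segmentation. These numbers are too small to show that Rac embryos fail more often.

Overlay the outline on a failed movie and step through the frames around the first jump. What you see should separate these causes:

1. If the cord is visible but the outline shrinks or fragments, the threshold is failing. Apply a Gaussian blur of about 2 pixels, recalculate an Otsu threshold for each frame, fill holes and keep the largest object.
2. If the cord blurs or an end disappears, it is leaving your stack or the embryo is rolling. Reproject using all slices. Next time, glue embryos ventral side toward the coverslip and add 10 to 15 µm of margin in z.
3. If the outline leaps onto something else, it is probably catching gut autofluorescence or other labeled cells. Crop tightly and project only the slices containing the cord.
4. If the whole embryo jerks between frames, muscle contractions have begun, as expected around late stage 16 to 17. Rigid registration helps with shifts, and faster stacks reduce smearing, but you may need to drop blurred frames.
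5. If the cord kinks or looks severed in the raw slices, the damage may be real. If your transgene is dominant-negative Rac in hemocytes, they stay in the head and keep depositing collagen IV there, and the gut can herniate and deform the cord. Report how often this happens and analyze those embryos separately, since their lengths also reflect damage.

If that doesn't fix it quickly, draw a segmented line along the midline in Fiji every 15 to 30 minutes of movie time. That is enough for a condensation curve, handles bent cords properly, and is very manageable for nine embryos. Use the same landmarks and method throughout, ideally blind to genotype.

Keep the failed movies wherever both ends of the cord are visible, because dropping them could remove your strongest phenotypes. Send the facility one good movie and one bad one with the first failing frame noted, and check their revised macro against your manual lengths.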